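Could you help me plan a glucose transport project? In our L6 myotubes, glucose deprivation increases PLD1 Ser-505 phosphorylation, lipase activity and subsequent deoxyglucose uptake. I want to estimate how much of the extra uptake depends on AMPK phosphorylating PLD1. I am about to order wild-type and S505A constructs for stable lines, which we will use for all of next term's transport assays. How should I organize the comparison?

Change the order to S505Q before making any lines. Alanine at this position reportedly wipes out basal lipase activity. Any uptake defect could then reflect losing PLD1 function altogether, inflating your estimate. Glutamine also prevents phosphorylation, but leaves the resting lipase working.

1. Validate the construct first, since the alanine failure was described without displayed data. In fed cells, assay lipase activity with S505Q (M), equally expressed wild type (W) and empty vector (V). Include S505A if you want to check it yourself.
2. Require (M − V)/(W − V) to be near one before looking at transport. If endogenous PLD1 dominates, silence it and use resistant constructs.
3. Make wild-type, S505Q and catalytically inactive lines. The last shows what total loss of function does to uptake. S505Q should resemble wild type at rest.
4. Measure uptake with and without deprivation, confirming AMPK activation and reduced mutant phosphorylation. Estimate the site's contribution from the difference between the wild-type and S505Q increases, reporting absolute rates too.

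If you later pursue untested sites, order both residues and select on resting activity.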